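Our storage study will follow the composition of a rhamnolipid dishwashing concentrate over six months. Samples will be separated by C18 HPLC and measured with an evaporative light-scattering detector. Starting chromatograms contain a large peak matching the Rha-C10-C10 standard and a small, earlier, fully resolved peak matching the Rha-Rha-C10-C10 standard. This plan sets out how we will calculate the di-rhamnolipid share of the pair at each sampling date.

These signals arise when dried particles of column effluent scatter light. False di-rhamnolipid signals are a concern in electrospray, where a mono-rhamnolipid can apparently acquire rhamnose and give a weak, heavier ion at its own retention time. Our detector involves no electrospray, and the minor component elutes separately, so we will accept both peaks.

We will integrate each, convert area to mass concentration using its own log-log calibration curve, and calculate the percentage as 100 × di / (mono + di). We will plot this against storage time without any artifact correction.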